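Dear student,

Mutating a cleavage site is meant to keep a protein in its precursor form, so that you can study the precursor alone. Yet Caco-2 cells given such a mutant of the secreted protein GDF15 still release mature-sized product, possibly by cutting nearby. Its effects could easily be credited to the precursor.

Whenever we argue that something can't be responsible because we blocked it, the argument is only as good as the block. That brings me to your proposal.

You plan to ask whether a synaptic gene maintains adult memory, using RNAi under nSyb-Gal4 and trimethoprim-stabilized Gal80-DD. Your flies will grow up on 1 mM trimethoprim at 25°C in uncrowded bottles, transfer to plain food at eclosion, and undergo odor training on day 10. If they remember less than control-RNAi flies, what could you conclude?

You would be excluding one explanation by an untested blockade, and whatever gets past a blockade is attributed to something else. Your unwanted product is RNAi made during development, and adult knockdown would receive the credit. A badly built memory circuit could therefore look like a failure of maintenance. You could conclude that the knockdown impairs performance, but not when it does the harm.

The escape route differs from GDF15's, and so does the repair. Gal80-DD leaves substantial nSyb-Gal4 activity at 25°C even with the drug, and cooling is known to reduce it. Keep both crosses on 1 mM trimethoprim at 18°C until eclosion, about three weeks, then give the adults plain food at 25°C. Please don't settle for good eclosion or a blank reporter, since either can miss leak. Before training any flies, compare day-1 climbing with controls, and look for your knockdown's synaptic defect in larvae and day-1 adults.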